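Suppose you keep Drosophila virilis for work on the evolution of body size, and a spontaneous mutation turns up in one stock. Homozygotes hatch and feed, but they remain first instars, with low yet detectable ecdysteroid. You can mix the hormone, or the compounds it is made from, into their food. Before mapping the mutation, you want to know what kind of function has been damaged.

Now, detectable hormone tells you the machinery still turns over. Give weak machinery more raw material and it makes a little more product, perhaps enough for most animals to molt once. That is why cholesterol can beat solvent at second instar, with a splendid P value, while cholesterol delivery is perfectly healthy.

Set a harder task. Offer solvent, cholesterol, 7-dehydrocholesterol, ketodiol, ketotriol and ecdysone separately, and record how far each larva gets just before healthy siblings pupariate. Subtract the solvent group's third instar fraction from all the others. Then divide each precursor's gain by ecdysone's gain, which must itself be substantial.

Read those ratios in pathway order. Is cholesterol already near one, with animals finishing development? Suspect uptake or trafficking. Do the values leap to one between two compounds? The last bottleneck lies there, although earlier ones may exist. Do they creep upward? Suspect weakness throughout.

These patterns come from a few melanogaster knockdowns, and unequal doses can imitate a slope, so confirm your reading by measuring enzyme expression in ring glands.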